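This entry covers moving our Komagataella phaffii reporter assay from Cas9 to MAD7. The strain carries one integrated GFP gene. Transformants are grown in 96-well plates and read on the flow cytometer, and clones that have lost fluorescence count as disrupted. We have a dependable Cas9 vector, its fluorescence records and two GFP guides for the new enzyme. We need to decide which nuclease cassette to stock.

1. Fuse human-codon MAD7 to one C-terminal nuclear localization signal from the yeast's Set7 protein. The SV40 signal that serves Cas9 can cut MAD7 editing tenfold or more.
2. Cross both signals with several coding sequences, keeping guide and promoter fixed, because the two choices interact.
3. Count transformants as well as dark clones. Host codon optimization can deplete colonies and abolish editing, so change the signal before recoding.
4. Check the best cassette at other loci before stocking it, since Set7's advantage rests on narrow evidence.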